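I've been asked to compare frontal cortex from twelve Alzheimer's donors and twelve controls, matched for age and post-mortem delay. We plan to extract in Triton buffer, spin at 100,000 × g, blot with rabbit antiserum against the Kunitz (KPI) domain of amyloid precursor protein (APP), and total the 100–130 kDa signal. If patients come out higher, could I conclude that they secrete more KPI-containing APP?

Decay after death is the obvious objection, but the matched delays should keep it from favouring either group. I'm less comfortable with letting a size range define my analyte in a mixture of related molecules. Whatever falls in that range gets credited to the molecule I had in mind. Reverse transcriptase assays have this trouble: products of the right length are scored as jumps to a new template, although some come from jumps to another copy of the original.

Here the antibody sees a domain shared by several proteins, and Triton keeps uncleaved APP in the supernatant however hard I spin. My total would overstate secreted APP, and a rise could occur with no change in secretion.

Anti-KPI can also show an extra cortical band near 100 kDa that antibodies to the cleaved ends of secreted sAPPα and sAPPβ both miss. It might be immature APP or the relative APLP2. So I'll co-probe pooled extract on a 7.5% gel with mouse cleavage-specific anti-sAPPα, box only the KPI band overlapping the upper sAPPα band, and log the lower one as unidentified. Since my box may still hold full-length APP, I'll report APP-KPI immunoreactivity, and claim more secreted protein only if a cleavage-specific antibody's upper band rises too.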